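In the brain's white matter, regions where fibres fan out also tend to have less myelin. A regression of diffusion MRI signal on fanning alone therefore carries a density effect, and can be confidently misread as surrounding space replacing axons. Fitting the tissue measurements together separates the contributions.

Microbiologists face something similar when ranking surfactant producers by their halos on oil-misted agar. Halo width reflects travel as well as activity. A strain with a modest halo can yield the most active extract, probably because its poorly soluble peptides stay close to the colony. In both cases, a number with two contributors is read as though it had one.

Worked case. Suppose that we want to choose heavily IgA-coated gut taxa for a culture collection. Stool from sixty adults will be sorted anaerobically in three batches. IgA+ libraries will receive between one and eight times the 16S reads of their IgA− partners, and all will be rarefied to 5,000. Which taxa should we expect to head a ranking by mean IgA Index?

One side of each comparison is generally sampled harder, and if a score responds to sampling, the most responsive candidates can win on that alone. Depth imbalance accompanies coating here as myelin accompanies fanning, or mobility accompanies activity, though the mechanisms differ. Expect truly coated taxa near the top, possibly joined by rare ones that denoising removed from the shallower IgA− libraries. This direction is a conjecture, but the cost would be months spent culturing the wrong organisms.

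Equal rarefaction can leave the IgA Index dependent on the original difference in depth. Before subsampling, therefore, record each donor's log2(IgA+ reads / IgA− reads), and test its effect on index profiles by PERMANOVA. Include it with batch in each taxon's model, and compare fitted indices at zero imbalance with the simple ranking. Shortlist taxa that remain high among donors with nearly balanced pairs and when zero counts are excluded.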